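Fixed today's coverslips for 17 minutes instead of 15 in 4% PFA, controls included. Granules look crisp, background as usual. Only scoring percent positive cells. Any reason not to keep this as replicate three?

Keep it as replicate three. Seventeen minutes is well within the usual 10 to 20 minutes for 4% PFA, and the extra two should not change the percentage of positive cells. Your controls had the same fixation and the staining looks normal, so note the actual time in your records and score with the same criteria as the first two replicates.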